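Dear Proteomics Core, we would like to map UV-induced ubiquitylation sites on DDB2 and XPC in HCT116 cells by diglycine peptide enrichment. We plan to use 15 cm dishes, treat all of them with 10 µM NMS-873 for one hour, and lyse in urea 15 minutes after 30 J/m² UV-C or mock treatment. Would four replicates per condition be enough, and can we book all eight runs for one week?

Thank you for the details. Both answers hinge on the hour in which your cells cannot clear modified proteins but have not yet been challenged. Everyday modification continues during such a pause, and can use up the stock of modifier that an abrupt response would need.

In your samples, ubiquitin would probably be committed to background conjugates before DDB2 and XPC could receive it. We might return a long, healthy-looking site list in which the sites you want are missing or seem unresponsive. Extra replicates would not restore them.

Although p97 inhibitors are used to trap conjugates, pretreatment can suppress a stimulus-induced burst, just as MG132 can. DDB2 may even become more abundant on chromatin while carrying less ubiquitin. Results elsewhere have been mixed, so please check by blot before we book.

Prepare vehicle, one-hour pretreatment and addition at irradiation, each with and without UV. Lyse under denaturing conditions at 15 minutes, include nuclease digestion, and immunoprecipitate DDB2 and XPC. Send us ubiquitin signal divided by recovered target, normalized to mock-treated vehicle, with a free ubiquitin blot if possible. Adding the drug late has no established benefit, so unless a drug condition clearly exceeds vehicle, prepare your four replicates without inhibitor and we will schedule those eight runs together.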